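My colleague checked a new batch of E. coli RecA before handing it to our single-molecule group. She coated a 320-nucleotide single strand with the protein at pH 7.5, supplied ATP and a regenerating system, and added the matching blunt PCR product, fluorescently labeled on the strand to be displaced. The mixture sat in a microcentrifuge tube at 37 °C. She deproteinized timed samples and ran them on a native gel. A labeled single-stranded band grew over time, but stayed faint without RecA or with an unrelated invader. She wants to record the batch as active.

How well a short blunt duplex exchanges depends on the assay in which it meets the filament. Anchored to glass in a force-free tethered particle experiment, it hardly reacts at pH 7.5. In that setting, one leaves 35–40 unpaired nucleotides, complementary to the invader, at each end of the anchored strand.

Her reaction took place in a tube, with both DNAs free in solution. Blunt duplexes do react in bulk, so her substrate is suitable and the gel can be read in the ordinary way.

She should subtract the image background, then divide the displaced-strand signal by the total labeled signal in each lane. Plotting that fraction against time alongside both controls will show the extent of exchange. The reaction without RecA accounts for spontaneous displacement, and the unrelated invader tests the need for homology. Because she removed the protein before loading, the new band cannot simply be DNA shifted by bound RecA.

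I agree with her conclusion. She can record the batch as active under these conditions and hand it over.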